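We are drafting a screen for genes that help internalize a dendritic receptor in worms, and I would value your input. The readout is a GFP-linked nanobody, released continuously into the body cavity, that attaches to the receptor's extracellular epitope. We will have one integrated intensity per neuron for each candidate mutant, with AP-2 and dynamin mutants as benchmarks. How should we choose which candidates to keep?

The natural choice is to keep bright mutants, assuming that blocked uptake strands receptor outside, but that can throw away real hits. With DMA-1 in PVD, chronic AP-2 loss makes this type of reporter darker. Label accumulated inside the neuron is thought to dominate the signal, although diminished expression, surface delivery or nanobody supply is also possible. The effect isn't established for other receptors or acute blocks, so run your benchmarks first.

Interpret green as evidence of current or earlier surface exposure. Give the endogenous receptor a red cytoplasmic tag, add a third-color RAB-7 marker, and measure punctate and diffuse green separately against an epitope-free control. Selective depletion of endosomal green supports an uptake defect, provided that red signal, cell-body retention and nanobody secretion are normal.

With acute dynamin inhibition, loss of puncta is evidence for endocytic origin. Their survival is inconclusive and calls for verifying the block.

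Keep candidates that shift in either direction, and measure their surface receptor by cold labeling of intact isolated cells or by brief acid quenching of extracellular pHluorin.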